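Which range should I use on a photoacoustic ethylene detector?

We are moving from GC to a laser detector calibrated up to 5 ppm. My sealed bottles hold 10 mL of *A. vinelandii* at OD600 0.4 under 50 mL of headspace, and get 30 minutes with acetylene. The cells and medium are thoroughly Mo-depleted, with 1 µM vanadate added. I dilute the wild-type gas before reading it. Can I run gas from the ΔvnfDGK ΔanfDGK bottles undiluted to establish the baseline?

The usual practice is to put that mutant on the most sensitive range, but this assumes Mo starvation leaves it inactive. With vanadate it can match the wild type. It builds up plenty of NifDK and still has the genes to make FeV-co, which may end up in that protein.

Estimate the concentration first:

ppm ≈ 25 × rate × OD600 × culture mL × minutes / headspace mL.

Taking a planning rate of 1.8 nmol/min/mL at OD600 1 gives about 110 ppm, over twenty times your limit. Start with a fiftyfold dilution for both strains. Get your baseline from a cell-free bottle with the same acetylene, diluted identically. The evidence behind that rate is slim, so try one bottle before fixing the range.

Keep the GC for ethane, checking that it can detect 0.3% of the ethylene concentration. Both strains may give about 0.6%, so ethane in the mutant does not demonstrate wild-type contamination. Before discarding a culture, verify its deletions by PCR, blot for NifDK, VnfK and VnfG, and check cellular Mo by ICP-MS.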